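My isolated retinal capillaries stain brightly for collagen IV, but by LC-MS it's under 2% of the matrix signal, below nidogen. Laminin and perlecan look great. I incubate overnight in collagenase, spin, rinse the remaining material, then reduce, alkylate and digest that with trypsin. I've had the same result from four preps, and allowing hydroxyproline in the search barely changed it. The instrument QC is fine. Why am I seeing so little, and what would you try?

You're most likely discarding the collagen IV with the collagenase supernatant. Collagenase cuts up its triple helix and releases the NC1 domains, while much of the laminin, nidogen and perlecan can stay in the pellet.

Next time, skip the spin and rinse, and reduce, alkylate and trypsinize the whole digest. Denature in 8 M urea with 10 mM DTT, since NC1 hexamers resist proteolysis, and dilute below 2 M before adding trypsin. Check that nothing insoluble remains. Quantify using NC1 peptides, as the helical fragments will largely escape a tryptic search. Even so, expect collagen IV among the leading components by peak area, well above nidogen, with α1 about twice α2, probably because NC1 peptides are intense.

To confirm, run the supernatant, rinse and pellet separately from one prep, or use any saved supernatant. If all are low, omit collagenase and try Lys-C followed by trypsin after denaturation, keeping hydroxyproline in the search. Bright staining alone won't predict its percentage.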